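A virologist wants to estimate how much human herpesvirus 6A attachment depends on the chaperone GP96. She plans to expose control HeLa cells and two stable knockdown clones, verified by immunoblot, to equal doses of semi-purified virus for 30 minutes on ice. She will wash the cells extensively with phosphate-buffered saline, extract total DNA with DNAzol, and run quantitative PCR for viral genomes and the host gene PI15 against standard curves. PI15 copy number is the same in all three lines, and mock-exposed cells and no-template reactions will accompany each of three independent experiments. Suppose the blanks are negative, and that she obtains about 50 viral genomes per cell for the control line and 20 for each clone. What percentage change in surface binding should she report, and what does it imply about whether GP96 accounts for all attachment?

The assay counts all viral DNA that remains with washed cells, so reading it as surface binding requires that little virus has entered. Endocytosis and membrane fusion are both strongly suppressed on ice, and 30 minutes allows little time for either. For internalisation to explain the difference, about 30 of the 50 genomes per control cell would have to be inside, which is implausible with chilled cells and cold washes. Even a small amount of entry would involve particles that had first attached, so it would barely distort the comparison.

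A second possibility is background from semi-purified virus, such as particles or free viral DNA sticking nonspecifically to cells or plastic. Mock-exposed cells would not reveal this. Extensive washing should limit it, however, and equal doses should leave similar amounts in each line. As an illustration, a shared background of five genomes per cell would move the reduction only from 60% to about 67%. Equal PI15 copy number makes the per-cell normalisation comparable, and agreement between two clones argues against a clonal peculiarity.

The remaining concern is how to interpret the residual signal. Knockdown generally leaves some protein, and an immunoblot measures total GP96, most of which is in the endoplasmic reticulum. The 20 remaining genomes could therefore reflect residual surface GP96, other attachment factors, or both. This limits the mechanistic claim without altering the measured change.

She should report a reduction in surface binding of about 60%, calculated as (50 − 20)/50, with knockdown cells retaining 40% of control binding. GP96 thus contributes substantially to attachment, either directly or through proteins that it chaperones. The result does not show that GP96 accounts for all attachment, and the sizeable remainder is consistent with additional routes. Establishing that those routes are independent of GP96 would require binding to persist after complete removal of the protein.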